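Young hydroponic seedlings of the japonica rice Zhonghua 11, held at 42°C for three or four days, survive better in saturated air than at 65% relative humidity. Saturated air also narrows the advantage of the tolerant, water-conserving mutant hst1 over this heat-sensitive parent. Testing at a single humidity can therefore lead you to report general heat tolerance when part of the advantage depends on how dry the air is.

Shoot water loss contributes to death even with roots submerged in replenished solution. Holding relative humidity constant does not hold drying constant: at 65%, warming from 28°C to 42°C more than doubles the vapor pressure deficit. The mutant keeps some advantage in saturated air, possibly because it induces heat shock proteins faster.

One humidity is enough if you only need to know which line survives that exact condition, or whether restoring a gene reverses a phenotype in plants tested side by side. Humidity is irrelevant for fully submerged tissue in a water bath.

To interpret tolerance, one workable design heats ten-day-old seedlings at 42°C for three and four days, at both 65% and 100% humidity. Use 4.5 liters of solution replenished daily, and score survival after ten days of recovery. Log leaf and solution temperatures so you can separate drying from differences in heating.

A smaller genotype gap in humid air does not by itself prove better water retention, because any milder treatment can push both lines toward full survival. Adjust the duration to avoid that ceiling, and measure leaf relative water content as 100 × (fresh weight − dry weight)/(turgid weight − dry weight), soaking leaves overnight for turgid weight. Sample through 36 hours, since differences can take a day to emerge.

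The humidity effect is not established for other cultivars, species, soil-grown plants, flowering stages or brief heat shocks. There, control and record humidity anyway, and first compare replicate groups at 65% and near saturation, at the same air temperature, logging leaf temperature. If survival, or seed set in flowering plants, differs in either direction, test your genotypes at both humidities.

For multi-day heat assays on rice seedlings like these, treat humidity as part of the stress. Before attributing tolerance to a mechanism, compare every genotype in moderate and saturated air, and measure leaf water alongside survival.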